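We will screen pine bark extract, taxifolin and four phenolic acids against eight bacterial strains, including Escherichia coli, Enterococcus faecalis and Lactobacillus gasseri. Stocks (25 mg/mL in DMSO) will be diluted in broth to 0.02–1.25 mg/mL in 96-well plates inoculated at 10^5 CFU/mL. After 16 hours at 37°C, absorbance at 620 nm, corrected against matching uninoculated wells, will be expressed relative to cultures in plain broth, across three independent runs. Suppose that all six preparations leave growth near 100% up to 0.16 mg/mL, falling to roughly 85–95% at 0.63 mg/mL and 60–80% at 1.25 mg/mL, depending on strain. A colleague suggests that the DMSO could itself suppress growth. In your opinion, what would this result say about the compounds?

Treated wells differ from the plain-broth reference in both compound and solvent. Diluting a 25 mg/mL stock to 0.16, 0.63 and 1.25 mg/mL gives about 0.6%, 2.5% and 5% DMSO, so the dose series is also a solvent series. Uninoculated blanks remove the preparations' own absorbance, but cannot cancel an effect on growth.

To explain the result, DMSO would need to reduce growth by 5–15% at 2.5% and by 20–40% at 5%. That is roughly what it can do: many bacteria tolerate 1%, but slow noticeably at several percent, depending on strain. Acidification by the phenolic acids could contribute, but would not explain why taxifolin and the extract follow the same curve. Six preparations sharing one threshold and a similar decline point to their common ingredient.

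The colleague is therefore probably right, and most or all of the inhibition is likely due to DMSO. The result shows no appreciable activity up to 0.16 mg/mL and MICs above 1.25 mg/mL, without establishing any inhibition by the compounds themselves. Each strain should be retested against a matching DMSO concentration at every dose, ideally using stronger stocks, where solubility allows, to hold DMSO at 1% or less.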